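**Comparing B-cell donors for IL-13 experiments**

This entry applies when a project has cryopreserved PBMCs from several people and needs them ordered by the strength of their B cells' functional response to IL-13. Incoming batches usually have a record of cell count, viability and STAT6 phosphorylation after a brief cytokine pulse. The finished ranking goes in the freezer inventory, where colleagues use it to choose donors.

1. Culture negatively selected B cells for 24 hours with 20 ng/mL IL-13. Early phosphorylation alone can misrank people, because a variably expressed, truncated IL-13Rα1 triggers it while inhibiting later responses.
2. Run untreated wells alongside, because CD23 declines during culture.
3. Stain both for CD23, gating live CD19-positive cells. Order donors by treated minus untreated percent positive, which captures the downstream response.
4. Record pSTAT6 only as support, since it helps locate where a response fails.
5. Repeat the highest and lowest donors, as the human evidence remains slim.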